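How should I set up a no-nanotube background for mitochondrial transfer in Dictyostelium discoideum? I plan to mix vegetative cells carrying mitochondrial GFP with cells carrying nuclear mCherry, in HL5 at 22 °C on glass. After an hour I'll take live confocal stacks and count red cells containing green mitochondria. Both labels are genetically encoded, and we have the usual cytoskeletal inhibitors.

Best answer: Dye leaking between cells is the usual objection to such assays, but encoded labels spare you that.

Think harder about the background, because you will be attacking one component of a structure and trusting the whole structure to go. That can fail even when the drug hits its target, perhaps because another component takes the load. The control then still contains what it was meant to exclude.

Here the component is F-actin, and experience with mammalian cells would send you to latrunculin. In Dictyostelium, however, 10 µM latrunculin B makes nanotubes about 25 times more common, possibly with microtubule support, and they can contain mitochondria. Tubes form in 5 µM latrunculin A too. Subtracting such a background could shrink your estimate or make it negative.

Use 50 µM cytochalasin D, which leaves no detectable tubes even alongside latrunculin B. Prepare four arms: vehicle, cytochalasin D, 10 µM latrunculin B, and both drugs. With 20 mM cytochalasin and 10 mM latrunculin stocks, bring them all to 0.35% DMSO. Treat for 20–60 minutes, keep the drugs present throughout mixing and imaging, and score about 1,000 cells per arm. You should see plenty of tubes with latrunculin alone and essentially none in either cytochalasin arm. Then subtract transfer under cytochalasin from transfer under vehicle. Since the drug can also impair engulfment and movement, call the difference cytochalasin-sensitive transfer, and confirm the route by watching mitochondria cross tubes.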